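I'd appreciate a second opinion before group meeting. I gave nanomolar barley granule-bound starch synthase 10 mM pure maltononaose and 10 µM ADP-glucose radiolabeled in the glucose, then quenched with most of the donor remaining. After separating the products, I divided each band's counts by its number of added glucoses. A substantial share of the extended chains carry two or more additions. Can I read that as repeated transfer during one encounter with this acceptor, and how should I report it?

Yes, read the bands directly. Multiple additions become ambiguous when released products compete appreciably for enzyme, especially with maltoheptaose, whose first product reacts roughly three times faster. Your nine-unit acceptor is beyond that jump, and your donor could extend at most one chain in a thousand. A released product therefore has almost no chance of being picked up again.

Divide the molar amount of multiply extended chains by that of all extended chains. Report this as the apparent probability of continuing after the first transfer, for maltononaose at your donor concentration.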